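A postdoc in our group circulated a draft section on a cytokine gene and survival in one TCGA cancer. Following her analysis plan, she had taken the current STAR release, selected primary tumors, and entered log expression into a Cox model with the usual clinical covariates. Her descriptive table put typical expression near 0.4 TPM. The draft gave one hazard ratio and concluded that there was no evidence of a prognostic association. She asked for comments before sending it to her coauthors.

The model is reasonable, but the conclusion rests on one way of counting a barely detected transcript. At this abundance, accepted pipelines may order the same patients very differently, with correlations down around 0.4. An association can be absent under one and apparent under another, and her confidence interval does not reflect that.

She should add the legacy RSEM values from Xena, which come already logged, and restrict both datasets to their shared primary tumors. She should then tabulate Spearman and Pearson correlations and the percentage of patients who remain in the same half. After scaling each source to mean zero and standard deviation one in that subset, she should fit both Cox models with identical patients, covariates and strata. This includes refitting STAR, since her original estimate used another scale and possibly other patients.

The revision should present both per-SD hazard ratios, their intervals, the agreement and the releases. STAR remains primary, as planned. If RSEM suggests an association, the finding is processing-sensitive, and the comparison cannot say which source is right. If the estimates are close, her conclusion stands for both pipelines.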